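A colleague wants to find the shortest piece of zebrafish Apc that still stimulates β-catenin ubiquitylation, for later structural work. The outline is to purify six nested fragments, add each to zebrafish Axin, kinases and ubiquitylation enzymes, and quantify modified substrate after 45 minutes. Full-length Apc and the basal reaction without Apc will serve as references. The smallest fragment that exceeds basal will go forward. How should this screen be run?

Establish how far apart the two references are before screening, or you could discard a useful fragment. In the purified human complex, fully active kinases support enough APC-independent ubiquitylation that wild type adds only moderately, and partly active truncations look inactive. Partial GSK3 inhibition separates them from baseline. Whether zebrafish proteins behave likewise needs a pilot.

Test full-length Apc and no Apc with vehicle and a CHIR-99021 dilution series spanning 5 µM, the human dose at 5 mM ATP and 150 nM AXIN1-kinase complex. Take aliquots near 2, 5, 15, 30 and 45 minutes, and calculate poly-ubiquitylated over total β-catenin.

If vehicle gives a wide separation at a practical time, screen at that time without drug. If inhibitor is needed and widens the gap, add the best dose to every fragment and both references. Hold ATP and kinase concentrations fixed, since inhibition is ATP-competitive, and include a negative control lacking Axin and kinases. Advance the shortest fragment that reproducibly exceeds basal under the chosen condition.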